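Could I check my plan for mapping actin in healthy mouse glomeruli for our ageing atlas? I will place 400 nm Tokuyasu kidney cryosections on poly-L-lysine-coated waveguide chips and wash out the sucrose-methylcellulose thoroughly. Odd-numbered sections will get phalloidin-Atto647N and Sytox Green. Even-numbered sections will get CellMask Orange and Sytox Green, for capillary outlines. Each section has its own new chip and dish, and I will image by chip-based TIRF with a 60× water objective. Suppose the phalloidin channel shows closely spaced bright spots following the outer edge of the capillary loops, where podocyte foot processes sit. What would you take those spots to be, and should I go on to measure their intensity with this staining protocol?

Foot processes contain dense actin bundles and sit in rows on the outside of the glomerular basement membrane, so a section across them should look beaded. Endothelium lies on the luminal side and is much thinner, while mesangial actin gathers between loops. The location fits, though I should ask whether the preparation could draw the same pattern.

A membrane dye would also outline those processes, and its signal leaking into the actin channel would be very convincing. Here, however, CellMask goes only on the even sections, and fresh chips and dishes leave no realistic route for transfer. The shared stain, Sytox Green, is nuclear and spectrally distant from Atto647N. Atto647N can stick to hydrophobic material and poly-L-lysine can collect debris, but neither readily explains orderly spots confined to the expected actin-rich structures. Thorough washing deals with residual embedding medium, and tissue autofluorescence is generally weak in the far red.

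The illumination deserves a thought because multimode waveguides produce interference patterns. Those follow the chip rather than curving around capillaries, and the usual mode averaging suppresses them. Uneven section contact could modulate brightness in the evanescent field, but folds and lifted areas should mostly appear as broader patches. None of this gives me a reason to change the stain.

What would an intensity actually represent? The field samples only the lowest part of the 400 nm section, and lateral resolution of roughly 300 nm is close to foot-process width, so neighbouring processes may merge. That still permits relative measurements along the loop. Since every section has its own chip, though, coupling efficiency will vary between samples and could obscure an age effect.

I would read the spots, with good confidence, as F-actin in podocyte foot processes, and go ahead with intensity measurements using this staining protocol. I would normalise for each chip's excitation strength before comparing animals, and report relative signal per length of capillary wall, since one spot need not be one process.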